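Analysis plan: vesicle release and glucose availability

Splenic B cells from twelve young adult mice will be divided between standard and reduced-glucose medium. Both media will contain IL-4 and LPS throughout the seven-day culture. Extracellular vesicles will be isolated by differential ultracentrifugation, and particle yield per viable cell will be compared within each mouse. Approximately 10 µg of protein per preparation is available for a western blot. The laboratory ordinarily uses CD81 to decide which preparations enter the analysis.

Sample eligibility will be assessed with CD81, as usual. This marker is unsuitable when mouse splenic B cells are maintained in IL-4 alone, since their vesicles reliably display CD9 on blots but not CD81 or CD63. Both arms here include LPS, under which vesicle CD81 is strong, so that reason for changing markers does not apply.

The routine antibody pilot will include one preparation from each arm, which will also confirm detection at the lower glucose level. Study samples will then be run at 10 µg under non-reducing conditions, together with cell lysate and identically processed cell-free medium. Loading will be verified by Ponceau staining. Membranes will be divided near 50 kDa, with CD81 probed below and calnexin above.

A preparation will be eligible if CD81 clearly exceeds the medium control and calnexin is undetectable, with calnexin visible in the lysate. A missing CD81 band will lead to exclusion once a known positive sample has verified the assay. Exclusions will be reported by arm, and eligible pairs will be compared using log-transformed yields.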